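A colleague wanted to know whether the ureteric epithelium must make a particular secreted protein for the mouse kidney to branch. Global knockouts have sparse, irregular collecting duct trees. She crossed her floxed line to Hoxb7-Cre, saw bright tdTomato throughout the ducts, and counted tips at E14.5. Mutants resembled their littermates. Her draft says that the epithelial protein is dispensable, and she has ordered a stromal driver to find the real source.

The cross was sensible, but the conclusion outruns it. Hoxb7-Cre acts early, yet its efficiency on this allele is unknown, and tdTomato proves recombination only at the reporter locus. Undeleted cells could be supplying the protein to their neighbors.

She should first measure loss of the floxed exon in sorted ureteric cells while branching is under way. Even 80% allele deletion leaves 20–40% of cells with a working copy. She should then repeat the cross with an independent ureteric driver, including Cre-only controls. A later driver is worth using, because it may delete more thoroughly and expose a defect. At several stages, she should score angles and normalized spacing of branches formed after it becomes active, and report the fraction of embryos affected. A stromal phenotype would not settle this question, since both tissues may be needed.

Experience with second drivers varies between labs, so her own deletion measurements must decide. Meanwhile, the draft should read: "No branching defect was detected in Hoxb7-Cre;flox/flox kidneys at E14.5. Deletion may be incomplete, so an epithelial requirement remains possible."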